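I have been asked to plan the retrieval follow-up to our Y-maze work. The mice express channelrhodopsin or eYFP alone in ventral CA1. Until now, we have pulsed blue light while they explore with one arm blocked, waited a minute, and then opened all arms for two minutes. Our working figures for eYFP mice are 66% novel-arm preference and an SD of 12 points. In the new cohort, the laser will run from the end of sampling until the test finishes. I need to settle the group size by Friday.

Ordinarily I would put 66% into the power calculation, since eYFP mice have no opsin. But that figure belongs to a schedule in which the light is off before scoring starts. Light during the delay and test can bring even opsin-free mice down to chance, leaving no preference for stimulation to remove. Keeping the power too low to heat tissue does not rule this out, because the suspected cause is visible flashing that competes with brief, unrewarded exploration.

The evidence is limited, distraction is unproven, and the contributions of delay and test light have not been separated. I will therefore assume the risk and check it on our rig.

1. I will pencil in controls at 50–55%, as a planning judgment. Preference is novel-arm time divided by time in both goal arms, so 50% is chance.

2. I will cover the connector and implant and habituate the mice to flashes outside the maze, without counting on either to work.

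3. I will pilot separate groups of tethered eYFP mice with no light, sample light, and delay-plus-test light. The main experiment goes ahead only if the last group is clearly above chance.

4. I will use that group's mean and SD. The expected difference is D = f × (control mean − 50), where f is the fraction of preference removed. For 80% power at two-sided 5%, I need about 16 × SD²/D² mice per group. With complete abolition and an SD of 12, that means nine at 66% but 93 at 55%. At 50%, no number is enough.

5. If controls hover near chance, I will propose novel-object recognition or rewarded T-maze alternation, noting that they measure somewhat different processes.

6. In the final analysis, I will test each schedule's controls against 50% before comparing groups. If everyone is at chance, I will report a failed assay that leaves retrieval unresolved.

On Friday I will ask for the pilot animals first.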